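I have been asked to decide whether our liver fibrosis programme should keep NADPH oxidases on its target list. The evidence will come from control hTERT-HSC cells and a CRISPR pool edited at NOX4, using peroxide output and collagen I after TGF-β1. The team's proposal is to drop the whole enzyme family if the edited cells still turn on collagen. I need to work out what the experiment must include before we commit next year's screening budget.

I must silence NOX1 in the edited pool before anyone drops the family. In these cells, NOX4 loss removes the TGF-β-induced H₂O₂ rise, but baseline peroxide is higher and NOX1 keeps marker induction about normal. The proposed rule could therefore discard enzymes that the response depends on. Other labs' results are mixed, so our decision needs a check in our own cultures.

1. I will treat both genotypes with vehicle or 2 ng/mL TGF-β1, reading H₂O₂ by Amplex Red at 24 hours and α-SMA and collagen I at 48 hours.
2. I will calculate rate = H₂O₂ / (mg protein × hours) and plot all groups on one axis. Dividing by each genotype's vehicle would conceal an elevated baseline.
3. I will profile the other oxidases and their partners, including p22phox, by RT-qPCR and immunoblot. Every detectable oxidase stays a candidate, because NOX1 does this job without increasing in expression.
4. If a quick screen would help, I can use 2.5 µM diphenyleneiodonium. It inhibits other flavoproteins too, so I would need a viability check and genetic confirmation.
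5. For the decisive comparison, I will transfect both genotypes with NOX1 or scrambled siRNA, verify protein loss, and repeat the treatments and measurements. Transient knockdown works here, whereas a stable double knockout might be difficult to make.
6. I will confirm the outcome with single and combined knockdowns in unedited hTERT-HSC and in LX2.

Peroxide that stays high would suggest another source, and I would consider independence only if collagen were still induced with H₂O₂ low. If combined depletion impairs induction and neither single depletion does, I will recommend keeping the family and evaluating NOX1 and NOX4 as a pair. Until that comparison is finished, oxidases stay on the list.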